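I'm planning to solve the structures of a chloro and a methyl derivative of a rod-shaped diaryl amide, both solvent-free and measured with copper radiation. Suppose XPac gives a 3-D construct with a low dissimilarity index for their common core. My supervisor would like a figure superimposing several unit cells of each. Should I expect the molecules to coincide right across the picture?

Your figure will show every molecule, whereas the search keeps only those that agree. Any measure of fit taken after the misfits have been dropped can look excellent without telling you how much was dropped.

Here, "3-D" means that the retained molecules repeat in three directions, and the index describes those molecules alone. XPac can satisfy that definition with every second molecule. Your picture may coincide throughout, but it could also show half the molecules out of register, and I can't give you reliable odds. Neither the lack of solvent nor the similar sizes of chloro and methyl rules that out. A small overlay could reassure you wrongly too, because Mercury's default 15 rods can sit in a single double layer whose stacking differs between the crystals.

Before writing "isostructural" in the caption, inspect the construct to see that it includes every molecule. Then overlay 20 to 30 in Mercury, allowing molecular differences, with tolerances of 20% and 20°. Make sure the cluster reaches past one double layer, and require all its members to match. If either test falls short, draw the shared part in one colour and the differing remainder in another.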